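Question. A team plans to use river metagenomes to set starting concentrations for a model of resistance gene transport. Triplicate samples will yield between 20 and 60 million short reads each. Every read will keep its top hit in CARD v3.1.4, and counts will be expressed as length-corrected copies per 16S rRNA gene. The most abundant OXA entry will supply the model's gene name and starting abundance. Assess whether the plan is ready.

Model answer. The threefold range in depth is of little concern for an abundant gene, because each sample is normalised to its own 16S count.

The weakness lies in equating one database entry with one gene. Where references are nested inside one another, many reads have several equally good destinations. Sending each to just one divides a single total into portions, and even the largest portion understates the whole.

In CARD v3.1.4, OXA-140 (705 bp) and OXA-33 (768 bp) are nested, without any differences, in OXA-4 (831 bp). If the river carries OXA-4, the leading entry may be a partial copy holding only around half the signal. The model would begin with the wrong name and too little of the gene. Replicates would not expose this, since all use the same references.

The plan needs an identification step. The team should align the top-hit references with the whole OXA-1 family and merge contained entries into the allele that contains them. Abundant hits to both partial entries make OXA-4 the candidate, although OXA-1 is better known. They should confirm it by assembling each sample, comparing the complete gene with full-length references, and mapping reads back to look for minority alleles. Each read is then counted once against the complete gene. For confirmed OXA-4, the model's input is (gene reads / 831) / (16S reads / 16S length).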